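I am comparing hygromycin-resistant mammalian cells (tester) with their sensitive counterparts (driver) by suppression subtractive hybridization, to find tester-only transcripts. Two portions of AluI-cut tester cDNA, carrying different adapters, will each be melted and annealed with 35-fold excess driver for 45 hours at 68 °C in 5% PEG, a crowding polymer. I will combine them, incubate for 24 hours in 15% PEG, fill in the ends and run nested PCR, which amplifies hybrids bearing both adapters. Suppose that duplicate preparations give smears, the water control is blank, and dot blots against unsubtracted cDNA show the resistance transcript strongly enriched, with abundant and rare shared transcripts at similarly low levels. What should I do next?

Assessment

PEG speeds annealing by raising the effective DNA concentration, and it does so for tester pairing with itself as well as with driver. If the first hybridization ran too far, even rare tester-only strands could pair within their own portion, leaving few to form hybrids with both adapters. If it fell short, abundant shared transcripts would dominate. Your blots argue against both, since the resistance transcript is strongly enriched and the abundant and rare shared transcripts end up similarly low.

Raising PEG to 15% could also aggregate DNA in the presence of salt, or encourage imperfect pairing. Incubation at 68 °C works against mismatches, and a severe loss of material should leave a few random survivors that amplify as discrete, inconsistent bands. Smears in both preparations, with the expected enrichment, make that unlikely. The same observations suggest that nearly three days of heat have left enough intact template.

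AluI cuts about every 256 bases in random sequence, so some fragments will be short enough for their adapter ends to fold together and suppress amplification. Most transcripts yield several fragments, however, and you need only one to identify each. The resistance transcript has evidently supplied at least one.

Nested PCR can amplify contaminants or make a convincing smear out of background. The blank water control argues against reagent contamination, and indiscriminate amplification would not raise the resistance transcript while holding shared ones down. That transcript may be an easier target than a very rare one, but this limits only how complete a catalogue you can claim, and does not undermine the candidates you recover.

I see no good reason to alter or repeat the subtraction, and on those results I would be fairly confident that it had worked. Go ahead and clone the nested PCR products, screen the clones with tester and driver probes in the usual way, and sequence those that light up with the tester alone.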